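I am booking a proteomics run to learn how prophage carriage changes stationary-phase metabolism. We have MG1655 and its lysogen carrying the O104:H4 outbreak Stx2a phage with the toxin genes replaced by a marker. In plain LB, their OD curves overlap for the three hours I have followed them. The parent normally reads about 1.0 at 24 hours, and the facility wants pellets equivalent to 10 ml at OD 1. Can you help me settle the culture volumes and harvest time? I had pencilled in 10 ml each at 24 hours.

Settle the harvest time with a full pilot curve before booking. Lysogens of this phage can track the parent throughout exponential growth, then crash shortly after stationary phase begins, apparently by inducing on their own. Allow for a 24-hour OD of only 0.1 to 0.3. You would need roughly 35 to 100 ml, and even then you would be comparing survivors and debris with an intact parent population.

Your toxin-deleted version probably behaves this way if its induction and lysis genes are intact. That is untested, and the pattern does not extend to every Stx2a phage, so check it as follows.

1. Follow three independent cultures of each strain for 24 hours, using the vessels and shaking intended for the harvest. Record doubling time, peak OD, final OD and the loss, 1 − final/peak. Measure uninduced phage release too, although titers alone cannot show a crash.

2. Save exponential starter and final whole culture without spinning them down. Run qPCR for a phage gene and a chromosomal reference. Subtract the reference Ct from the phage Ct in each sample, then subtract the starter's difference from the final difference. This is ΔΔCt, and the copy increase is 2^(−ΔΔCt).

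3. Read a falling OD together with a large increase as probable induction. Take viable counts through the decline, and confirm by colony PCR that survivors keep the prophage.

4. If the culture crashes, harvest both strains in late exponential phase for an LB comparison, accepting that this changes your question.

5. To keep the stationary-phase question, try glucose minimal medium, where phage copies may stay flat. Repeat the curve and qPCR in every candidate medium. Growth defects that do not track copy increases support a metabolic cost.

6. Finally, calculate each harvest volume in ml as 10 divided by the OD measured at your chosen time.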